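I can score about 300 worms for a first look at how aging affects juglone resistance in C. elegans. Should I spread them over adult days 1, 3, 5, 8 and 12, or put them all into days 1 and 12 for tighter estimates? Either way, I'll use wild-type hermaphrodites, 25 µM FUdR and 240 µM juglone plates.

The choice turns on whether you already know the curve's shape. Concentrating effort at the extremes is efficient for a straight line, but no amount of precision there can reveal a hump. If your worms toughen before they weaken, the two-age design will understate their decline, and might give you a very confident claim that old age protects them.

Acute juglone resistance can have just that shape, lowest on day 1, highest near day 3 and somewhere between by day 12. Whether the youngest absorb more juglone hasn't been tested. Other laboratories' results are mixed, so let your first experiment check the shape.

Take the five ages, which allows three biological replicates of twenty apiece. Note the hours since the final molt, since resistance can already be better by day 2. Stagger the cohorts onto the same fresh plates, score hourly, and measure loss from the best age. Follow up with 2–4 mM paraquat and with heat before extending the ranking to stress resistance generally.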